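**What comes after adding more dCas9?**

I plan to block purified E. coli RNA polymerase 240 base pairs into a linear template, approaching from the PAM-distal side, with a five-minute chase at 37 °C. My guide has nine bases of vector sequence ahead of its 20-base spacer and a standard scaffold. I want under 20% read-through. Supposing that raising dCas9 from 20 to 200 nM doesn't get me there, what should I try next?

**Best answer:** Look at what hangs off the end that gets hit first. Your barrier depends on two strands staying paired, and one of them continues as a loose flap just where the oncoming enzyme starts to separate them. A flap in that position probably makes peeling easier to begin. Filling every site beforehand can't help with that, because the barrier fails after it has bound.

Polymerase coming from the PAM-distal side closes the DNA bubble and strips the guide from its 5′ end, which is where your nine vector bases sit. You could lose a good target site by blaming it for their effect.

An unpaired 5′ extension increases read-through in this orientation, although the size of the increase needs measuring for your tail. Simply trimming it is unlikely to meet your goal, since a plain guide still lets roughly two polymerases in five pass. Replace it with an inverted repeat of six or seven nucleotides that can pair with the displaced DNA strand at the PAM-distal end. That bridges the bubble, and you can expect read-through nearer one in ten. Run the bridging, plain and vector-tailed guides side by side, with the same chase time and the same GreB level.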